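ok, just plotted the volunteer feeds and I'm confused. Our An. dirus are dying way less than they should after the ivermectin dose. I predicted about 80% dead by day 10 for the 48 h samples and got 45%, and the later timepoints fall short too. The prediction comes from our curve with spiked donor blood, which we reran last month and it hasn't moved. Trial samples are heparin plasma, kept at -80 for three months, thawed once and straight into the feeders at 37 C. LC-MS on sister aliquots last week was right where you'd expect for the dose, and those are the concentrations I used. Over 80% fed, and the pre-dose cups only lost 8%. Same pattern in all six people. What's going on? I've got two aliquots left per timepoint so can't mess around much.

My best bet is the meal itself. You're feeding straight plasma and predicting from whole blood, and at the same ivermectin concentration plasma kills fewer An. dirus. Feeding and control survival stay normal, so your pre-dose cups wouldn't reveal it. The reason is unclear, and the effect reverses in An. minimus, so don't carry a correction between species. Your LC-MS argues against degradation, and the stable curve against a change in the colony.

Test this without touching trial aliquots. Using one heparinised donor and one mosquito batch, feed spiked whole blood, spiked plasma, and spiked plasma with washed red cells added back. Freeze and thaw the plasma once, match final meal concentrations at your 48 h value and one near the LC50, and give each matrix a drug-free control. Two or three cups each should show a gap this large.

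If plasma underperforms and red cells restore killing, reconstitute one trial aliquot with fresh, washed group O cells to 45% haematocrit, starting with the 48 h samples, and keep the last in reserve. Build the reference curve identically, since adding cells dilutes the drug to 0.55 times the plasma value, and plasma and whole blood concentrations aren't interchangeable. Your existing feeds may also be usable against a full curve in plasma alone.

If all three kill equally, run your spiked standards through the same LC-MS. A stock stronger than labelled would give a reproducible curve that consistently overpredicts mortality.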